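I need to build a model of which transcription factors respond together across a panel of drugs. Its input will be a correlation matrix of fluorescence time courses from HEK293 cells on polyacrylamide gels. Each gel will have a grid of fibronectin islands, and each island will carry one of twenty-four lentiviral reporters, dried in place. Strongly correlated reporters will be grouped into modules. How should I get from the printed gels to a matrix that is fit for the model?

A hastily built matrix could group two factors merely because their reporters were printed side by side. If one island contains cells expressing its neighbour's construct, the two averages share a signal, and my model could read that as co-regulation.

The most important choice comes at plating. I would normally rinse off loose vector and later wash away unattached cells, but each of those steps increases cross-contamination in this system. Instead, I'll seed the newly printed gels, unrinsed, at 40% confluence. After 30 minutes at room temperature, they will go to 37 °C and 5% CO₂ in the medium they were seeded in. Any proposed rinse will first have to beat unrinsed gels from the same print batch.

I'll record at two to three days, when buffer changes are tolerated. Since a few misassigned cells can remain, I'll mask regions that are unusually bright or whose traces conflict with the rest of their island. Then I'll average what is left, calculate the correlations and build the modules from those traces.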